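When you test mutant proteins in reconstituted mismatch repair, it is usual to pick one buffer where wild type works well and call a mutant proficient if it repairs normally and needs active Mlh1-Pms1 to do so. A 40 mM difference in KCl seems too small to change that verdict, but it can reverse it. Yeast Msh2-Msh6-S1036P fully supports repair at 100 mM KCl. At 140 mM its repair falls, while wild-type repair does not.

The reason is that this mutant has a salt-sensitive defect in activating the Mlh1-Pms1 endonuclease. It is highly defective in a direct nicking assay at 140 mM, and lowering KCl to 100 mM restores activation. Which molecular interaction the salt disrupts isn't established.

Checking that repair depends on the endonuclease does not protect you. With S1036P at 100 mM, the repair bands on a gel weaken when nuclease-dead Mlh1-Pms1-E707K replaces the wild-type enzyme. The mutant therefore passes that control while its defect stays hidden.

Before calling a mutant proficient, test it this way:

1. Start by calculating total KCl, including what the protein stocks and dilutions carry in. Match it between mutant and wild-type tubes.
2. Run mutant and wild type side by side at both 100 and 140 mM total KCl, with a reaction lacking Mlh1-Pms1 as background. This exposes the S1036P repair defect without reducing wild-type repair.
3. Measure nicking directly as well, using a denaturing gel and Southern blot, at the same two salt concentrations. Nicking reveals the S1036P defect at 140 mM, but changing the readout while staying at 100 mM is not enough. Matching the salt brings the two assays into agreement.

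This masking is known from a single mutant, S1036P, with purified yeast proteins, Mg2+ and Mn2+, on a 3′-nicked plasmid carrying a +T insertion. Whether it extends to other mutants, mispairs, salts or human proteins isn't established, so do not assume they are exempt. Higher salt does not expose a nicking defect in every mutant: Msh2-Msh6-G1142D fully supports repair at 100 mM and also activates nicking proficiently at 140 mM. Yet it cannot form sliding clamps and is repair-defective in cells, so passing these assays does not prove function in vivo. A single buffer remains adequate for detecting the defects of the mispair-recognition mutant Msh2-Msh6-F337A and the endonuclease active-site mutants, which are evident in repair at 100 mM.

If only the mutant drops at 140 mM, report a salt-sensitive defect. If wild type drops too, try an intermediate concentration. If the mutant matches wild type in both assays at both concentrations, call it proficient under those conditions and state the total KCl.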